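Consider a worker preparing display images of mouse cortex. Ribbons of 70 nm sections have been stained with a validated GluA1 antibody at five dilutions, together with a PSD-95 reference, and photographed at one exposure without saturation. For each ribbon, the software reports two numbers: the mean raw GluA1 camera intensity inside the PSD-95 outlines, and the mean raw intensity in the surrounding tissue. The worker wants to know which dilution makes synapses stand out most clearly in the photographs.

Divide the intensity inside the outlines by the intensity outside them, and use the dilution with the highest ratio. Excess antibody tends to brighten the surrounding tissue. With too little antibody, both readings approach the floor set by autofluorescence and camera offset, and their ratio approaches one. Looking for the best contrast between these extremes is sound practice.

Seeking a peak becomes misleading with a different readout, in which puncta are counted after each image has been normalized and small specks have been rejected. There, a validated antibody loses synaptic and nonsynaptic puncta roughly together. The share at synapses can stay level while most synapses go undetected, so the dilution must be chosen by detected synapses per unit volume.

Here, however, the numbers are raw mean intensities. Nothing has been rescaled, filtered or counted, so the fixed background stays in both readings and a fading stain shows up directly as lost contrast. Average the ratio over several fields, plot it against dilution, and take the maximum. If neighboring dilutions are indistinguishable, the weaker one saves antibody.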